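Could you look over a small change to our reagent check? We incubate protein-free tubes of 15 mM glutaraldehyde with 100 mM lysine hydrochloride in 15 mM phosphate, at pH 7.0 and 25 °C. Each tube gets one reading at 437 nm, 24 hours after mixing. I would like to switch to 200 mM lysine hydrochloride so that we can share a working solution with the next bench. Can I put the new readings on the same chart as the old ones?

Yes, you can. The dose would matter if you read these tubes early or wanted a prompt quench, because the salt supplied with lysine hydrochloride slows color development, leaving 200 mM well behind 50 mM. Your only reading comes at 24 hours, however, and by then 100 and 200 mM give nearly the same color in your mixture. Make the swap, hold the pH at 7.0 and the temperature at 25 °C, and correct the baseline as usual. Note the new concentration in your records and carry on with the same chart.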